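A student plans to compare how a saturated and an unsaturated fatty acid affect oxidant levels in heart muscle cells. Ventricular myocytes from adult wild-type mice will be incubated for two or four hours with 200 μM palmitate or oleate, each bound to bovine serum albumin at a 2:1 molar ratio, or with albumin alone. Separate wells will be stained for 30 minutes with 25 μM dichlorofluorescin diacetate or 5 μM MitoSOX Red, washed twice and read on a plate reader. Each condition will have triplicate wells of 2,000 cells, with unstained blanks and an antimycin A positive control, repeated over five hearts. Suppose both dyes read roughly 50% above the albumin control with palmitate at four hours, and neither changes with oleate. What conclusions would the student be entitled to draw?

I first wonder whether palmitate is killing cells, since oxidised MitoSOX can brighten on the nuclear DNA of damaged myocytes. But albumin at 2:1 keeps unbound palmitate low, and four hours is short, so extensive death seems unlikely. Leaky cells also lose esterase activity and dichlorofluorescein, and washing tends to remove them. Death would therefore lower that signal, and it explains a matching rise in both dyes poorly. Counting rod-shaped cells would check this easily.

I also consider what else the reagents do. Albumin can bind dye, and 5 μM MitoSOX can stress mitochondria, but all groups share these exposures. Fatty acid loading could alter albumin's binding slightly, yet oleate provides a close match and changes nothing. Mitochondrial potential affects MitoSOX uptake, but would not similarly drive dichlorofluorescein loading.

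I think the student can conclude that four hours of palmitate raises oxidant levels in these isolated myocytes, probably with a mitochondrial contribution, while oleate at the same dose has no detectable effect. The 50% describes probe fluorescence, so it is not a calibrated increase in any particular oxidant. The result does not identify the enzyme responsible or establish a rule for all saturated and unsaturated fats.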